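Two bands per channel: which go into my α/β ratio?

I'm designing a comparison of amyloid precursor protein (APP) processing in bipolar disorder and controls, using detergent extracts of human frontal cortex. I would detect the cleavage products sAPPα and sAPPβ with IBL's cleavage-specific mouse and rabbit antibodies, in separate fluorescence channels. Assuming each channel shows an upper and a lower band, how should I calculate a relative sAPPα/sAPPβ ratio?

The usual approach is to add the bands, and its weakness is that it assumes both belong to the intended target. That assumption fails in human frontal cortex detergent extracts probed with Millipore's antibody against APP's Kunitz protease inhibitor (KPI) domain. It detects a band near 120 kDa that aligns with cleaved APP, plus one near 100 kDa that does not.

Both of your channels use IBL cleavage-specific antibodies, however. The extra protein has yet to be identified, but neither antibody detects it, so its identity has no bearing on your ratio. Your upper bands come from KPI-containing splice forms, and your lower bands come from APP695, which lacks the domain. All four belong in the calculation.

Subtract background from each band, then calculate for every donor:

Ratio = (upper sAPPα + lower sAPPα) / (upper sAPPβ + lower sAPPβ).

Divide by the same ratio from a common reference extract on each blot. Then compare the bipolar and control groups using those values.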